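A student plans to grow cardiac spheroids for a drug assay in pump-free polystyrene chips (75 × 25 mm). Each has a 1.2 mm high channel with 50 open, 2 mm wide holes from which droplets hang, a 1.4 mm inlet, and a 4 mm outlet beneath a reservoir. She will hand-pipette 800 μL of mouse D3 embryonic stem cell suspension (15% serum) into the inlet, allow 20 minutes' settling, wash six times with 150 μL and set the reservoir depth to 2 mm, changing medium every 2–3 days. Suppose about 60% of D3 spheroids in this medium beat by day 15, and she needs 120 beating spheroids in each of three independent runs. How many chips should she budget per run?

Fifty droplets at 60% gives me 30 beating spheroids per chip, so four chips would meet the target on average. I need to see whether handling or materials would cut that yield substantially.

I first wonder whether hand pipetting could burst the droplets. Serum lowers surface tension to roughly 50 mN/m, so a droplet pinned at a 1 mm radius can withstand about 100 Pa, or 10 mm of water. The reservoir, channel and droplet together impose roughly half that. Delivering 800 μL over five to ten seconds through a channel this tall, assuming it is around a centimetre wide, adds only a few pascals, and the wide outlet offers little resistance. A sharp squirt or a wetted underside could spoil a chip, but steady loading and 150 μL washes should not.

Next I consider what the washes and plastic do to the cells. Settling at very roughly a few micrometres per second, cells above the holes should mostly drop below the main flow within 20 minutes. Washing therefore mainly clears those on the channel floor, which helps, because serum-coated polystyrene would eventually let them attach. Captured cells gather at the air–liquid interface, where they can only stick to each other.

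Evaporation also crosses my mind over 15 days, but the droplets share a channel and reservoir. In a humidified enclosure with regular medium changes, I would not expect enough concentration to matter.

That leaves the ordinary margin. Four chips would fall short about half the time even with every position filled. Five give an expected 150 beating spheroids, with a binomial standard deviation of about eight, or 135 if a tenth of the droplets are lost. I would budget five chips per run, or 15 for the three runs, adding a sixth per run only as insurance against a handling accident.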